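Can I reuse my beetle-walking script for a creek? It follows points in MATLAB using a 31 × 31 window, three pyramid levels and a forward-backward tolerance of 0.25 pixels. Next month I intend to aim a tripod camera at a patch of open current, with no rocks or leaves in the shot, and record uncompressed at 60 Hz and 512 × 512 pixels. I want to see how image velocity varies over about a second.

You can keep the script, but three settings need changing. Your values suit a solid object such as a beetle. On bare current, the Kanade-Lucas-Tomasi tracker will make big spurious leaps, and most tracks will fail the quarter-pixel test. You could end up with spiky traces or too little data.

First, enlarge the window to 129 × 129 and drop to one pyramid level. That combination cuts down the leaps, though you will wait longer for results. Then raise the tolerance to 8 pixels so that more tracks survive. This adds no accuracy, and 8 is a usable figure with no demonstrated advantage over values in between.

For traces lasting about a second, detect minimum-eigenvalue features on many starting frames and track each through the 32 following and 32 preceding frames. The image velocity at each step is v(t) = x(t+1) − x(t). Mention in your write-up whether you excluded partial tracks.

Save a creek version of the script with BlockSize at [129 129], NumPyramidLevels at 1 and MaxBidirectionalError at 8.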